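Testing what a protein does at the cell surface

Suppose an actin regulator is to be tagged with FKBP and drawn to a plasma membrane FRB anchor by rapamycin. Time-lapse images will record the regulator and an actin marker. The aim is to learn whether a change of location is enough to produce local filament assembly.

Unchanged actin says little unless the regulator arrives. In HeLa cells, intact actin largely prevents DAAM1 from reaching Lyn11-FRB within an hour. Recruit it with 1 µM rapamycin plus 500 nM latrunculin A, then wash out the latrunculin, keeping the rapamycin, and compare regrowth with a rapamycin-free pulse and washout.

In other systems, first test rapamycin alone, co-expressing free FKBP in another color. If enough fusion moves, proceed. If neither moves, check the drug and anchor. If only free FKBP moves, try latrunculin, and adopt it if the fusion follows.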